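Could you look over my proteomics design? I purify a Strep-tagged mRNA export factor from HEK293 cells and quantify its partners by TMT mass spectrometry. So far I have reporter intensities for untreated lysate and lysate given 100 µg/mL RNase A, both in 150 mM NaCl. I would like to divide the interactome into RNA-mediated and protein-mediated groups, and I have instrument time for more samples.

Spend that time on varying the salt during digestion. Some messenger ribonucleoprotein particles survive your RNase dose at 150 mM NaCl, apparently because their RNA is packed out of reach. Their proteins would give unchanged intensities and land in your protein-mediated group even if RNA were their only link to the bait.

Divide each lysate into pairs at 150, 450 and 600 mM NaCl. Give one member of each pair 100 µg/mL RNase A and the other buffer. Incubate, purify and wash them alike, aiming for four independent replicates. Measure leftover RNA too, because salt affects the enzyme.

Normalize each protein's intensity to the bait in its channel, then divide the digested value by the undigested value at the same salt. Favor the highest concentration where the control still contains that protein. A ratio that falls only in high salt points to a protected RNA bridge. One that stays near one suggests protein mediation, without proving direct contact. If salt alone removes the protein, try an intermediate concentration. How widespread this protection is remains unknown.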